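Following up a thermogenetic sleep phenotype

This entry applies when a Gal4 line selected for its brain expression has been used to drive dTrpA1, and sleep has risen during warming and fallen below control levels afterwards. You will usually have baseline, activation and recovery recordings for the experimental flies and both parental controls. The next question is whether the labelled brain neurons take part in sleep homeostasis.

First establish whether both phases come from the brain. Many brain drivers also label the ventral nerve cord, whose neurons may cause the later drop even when brain neurons induce the sleep. Parental controls, video and arousal tests cannot locate the responsible cells.

1. Cross the driver to UAS-dTrpA1, and to UAS-dTrpA1 with tsh-Gal80, which represses Gal4 in the cord. Include driver-only and effector-only controls with and without Gal80, so that background effects can be subtracted.
2. Image a GFP reporter in brain and cord, with and without Gal80, at identical settings. Cord signal must disappear while the target remains, or the behaviour will be ambiguous. Targets that express tsh are unsuitable.
3. Run all genotypes together through baseline at 22°C, 24 hours at 29°C and at least one full recovery day. Retain the original sex and lighting, because either can alter the phenotype.
4. Calculate effect = (experimental sleep − its baseline) − (control sleep − its baseline) for activation and recovery separately, because they may have different sources.
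5. Test whether Gal80 changes each effect. Losing significance does not demonstrate a change.
6. Read the phases together. If only induction survives, the drop requires tsh-expressing cells, probably in the cord, and should not be called homeostatic rebound. Check that induction is comparable, since less sleep could also shrink a real rebound. If both survive, homeostasis remains possible but unproven. If both vanish, neither belongs to the brain target alone.
7. To narrow down the brain region, activate drivers that share the off-target expression but lack the target. Avoid relying on Cha-Gal80, which can remove both phases without separating them.
8. Use video and arousal tests to confirm that the inactivity is sleep.

Support for this dissociation is limited, and cord neurons alone have not been shown to produce the drop. Genuine rebounds occur, so let these crosses decide for each driver.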